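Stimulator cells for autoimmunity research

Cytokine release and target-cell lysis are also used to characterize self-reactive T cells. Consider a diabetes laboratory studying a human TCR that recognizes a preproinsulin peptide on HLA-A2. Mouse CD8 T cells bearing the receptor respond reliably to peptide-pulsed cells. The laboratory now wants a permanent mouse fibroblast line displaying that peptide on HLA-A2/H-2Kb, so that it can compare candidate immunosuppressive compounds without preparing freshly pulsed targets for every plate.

A single-chain trimer can supply constant antigen, provided that its components suit the chimeric heavy chain. Pairing mouse β2m with either conventional groove modification, Y84A or the disulfide trap, risks a total absence of response, leaving nothing for a compound to inhibit.

The preferred first construct contains human β2m and a heavy chain with native Y84 plus H74L (mature numbering). Its segments are the human β2m leader, the peptide, a 15-residue cysteine-free glycine-serine spacer, mature human β2m, a 20-residue glycine-serine spacer and the membrane-anchored chimera. Which feature secures recognition is unresolved. The modest evidence comes from tumor cells, so fibroblasts and this epitope require fresh validation.

Surface expression is confirmed by human β2m staining. Lysis and cytokine release, including readings from undiluted medium, are then compared with an irrelevant-peptide trimer and with pulsed cells expressing untethered heavy chain. Failure calls for separate changes to β2m species and groove residues. Because antigen density may be artificially high, an almost nonbinding TCR is also included. Even a successful line cannot show whether islet cells naturally process the peptide.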